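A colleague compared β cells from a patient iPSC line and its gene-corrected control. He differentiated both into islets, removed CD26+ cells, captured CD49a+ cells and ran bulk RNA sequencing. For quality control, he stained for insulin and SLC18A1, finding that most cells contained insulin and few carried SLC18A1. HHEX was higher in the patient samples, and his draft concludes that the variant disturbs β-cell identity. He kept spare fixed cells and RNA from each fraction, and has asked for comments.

Pairing insulin with SLC18A1 is a familiar check for enterochromaffin cells, but it cannot identify δ cells. These can travel with β cells through this sort and may account for much of the insulin-negative remainder. Because δ cells express HHEX, having more of them in the patient samples could produce his result without any change in β cells. The evidence for carryover varies by lab, so he should test both lines directly.

The essential addition is an insulin and somatostatin stain, with DAPI, on sparsely plated spare cells. He should classify several hundred cells per preparation and divide each count by total nuclei. Insulin-only cells estimate β purity, somatostatin-only cells measure δ carryover, and double-positive and double-negative cells are tallied separately. Running INS, GCG and SST qPCR on all three fractions would support co-purification if SST peaks with CD49a capture.

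He should then compare δ fractions between genotypes, adjusting for them if replication allows. The identity claim should wait until HHEX has been co-stained with each hormone to show which cells contain it.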